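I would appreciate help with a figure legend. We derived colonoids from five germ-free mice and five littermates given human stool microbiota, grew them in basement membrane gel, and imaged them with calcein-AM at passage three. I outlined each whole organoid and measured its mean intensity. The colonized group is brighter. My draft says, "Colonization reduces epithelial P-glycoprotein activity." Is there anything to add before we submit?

Replace that sentence with "Colonoids from colonized mice were brighter; this assay cannot distinguish hydrolysis from efflux." Colonization can strongly induce dye-activating carboxylesterases while P-glycoprotein also increases, and apical-in colonoids pump into the lumen you outlined. Your images therefore support neither direction.

Check lysate hydrolysis rates, since esterase induction is only a possibility. To assess pumping in intact colonoids, confirm their polarity and load rhodamine 123, which is already fluorescent. Measure lumen-to-epithelium intensity in confocal sections with and without tariquidar, then compare the inhibitor-sensitive accumulation, using mice as your replicates.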